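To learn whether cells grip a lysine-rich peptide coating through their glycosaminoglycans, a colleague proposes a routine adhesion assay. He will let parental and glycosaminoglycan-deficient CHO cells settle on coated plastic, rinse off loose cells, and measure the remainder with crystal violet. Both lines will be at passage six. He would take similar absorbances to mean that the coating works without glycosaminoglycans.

Crystal violet reports how much cell material stays behind, but says nothing about which cells stayed. Any heparan sulfate producers within the mutant culture could attach as the parent does and be counted as deficient cells that adhere. Passage six is no protection, since such cells can be present early and predominate a few weeks later. This behaviour is known in a single pgsB-618 stock, and it warrants a check before another stock serves as an adhesion control.

He should reserve part of each suspension prepared for the assay. After an hour's recovery from trypsin, he should label these cells with anti-heparan sulfate antibody and analyse them by flow cytometry, using a viability dye to discard dead cells and secondary antibody alone to set the background. The shape of the mutant histogram matters, because a low median can conceal a bright minority.

A mixed culture should be replaced with verified cells or subcloned to recover a negative line. I would approve the adhesion comparison once the parent stains positive and the mutant is negative throughout.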